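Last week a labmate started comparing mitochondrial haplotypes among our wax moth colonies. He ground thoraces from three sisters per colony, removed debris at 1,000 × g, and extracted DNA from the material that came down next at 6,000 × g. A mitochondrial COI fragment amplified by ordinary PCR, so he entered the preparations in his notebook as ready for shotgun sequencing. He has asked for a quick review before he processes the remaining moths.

COI would also amplify from whole thorax, so the band says nothing about enrichment. My concern is his choice of pellet. A 1,000 × g spin leaves a great deal of nuclear DNA in moth thorax homogenate, and this lands in the very fraction he extracted. Its libraries would probably be no more mitochondrial than total DNA, and could be less so. He needs to treat that spin as a cleanup and harvest what remains suspended.

I would repeat the preparation as follows, centrifuging for 10 minutes at 4 °C throughout.

1. Dounce three sisters' thoraces in 1 mL of ice-cold 0.32 M sucrose containing 1 mM EDTA and 10 mM Tris-HCl, pH 7.8. Hold back a little as the baseline.
2. Centrifuge at 1,000 × g and move the liquid to a clean tube.
3. Centrifuge at 6,000 × g and **again keep the liquid**. Retain the sediment as a control.
4. Centrifuge that liquid at 13,000 × g and extract library DNA from the pellet.
5. Extract the baseline and control too, and quantify COI and a single-copy nuclear gene in all three by qPCR.
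6. Subtract the COI Ct from the nuclear Ct to obtain ΔCt. Fold enrichment is E = 2^(fraction ΔCt − baseline ΔCt).

The best force for step 3 is not established across moth species. He should therefore split one cleared homogenate, run that step at 2,000, 4,000, 6,000 or 8,000 × g, and complete the procedure for each. The winner has the greatest final E among those yielding enough DNA.

For budgeting, an unenriched mitochondrial read fraction p becomes about Ep/(1 − p + Ep). That estimate can be optimistic, so a small sequencing run should precede the full order.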